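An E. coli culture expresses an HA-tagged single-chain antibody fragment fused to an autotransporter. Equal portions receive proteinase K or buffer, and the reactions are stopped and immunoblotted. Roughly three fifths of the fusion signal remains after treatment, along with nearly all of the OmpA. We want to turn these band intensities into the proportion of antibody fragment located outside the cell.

Let x be the exposed proportion, and assume that digestion removes all of it. The remainder, 1 − x, is internal. Because a difficult fusion can compromise the envelope, only a fraction p of that remainder survives. The treated-to-mock fusion ratio is therefore F = (1 − x)p.

Reading loss as display silently sets p to 1. OmpA cannot justify this, since it can remain nearly whole when soluble periplasmic protein is almost halved. Instead, measure the treated-to-mock ratio S for SurA in the same samples. Substituting S for p gives:

x ≈ 1 − F/S.

With F at 0.6, x would be 0.4 if S were 1, but zero if S were 0.6. The present data thus leave exposure undetermined.

Accept exposure only when F lies below S beyond replicate variation, and confirm it by staining unpermeabilized cells with displayed and periplasmic controls. Equating p with S is unvalidated, and resistant cargo causes underestimation. A small S also magnifies error, so in that case conclude qualitatively and reduce induction.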